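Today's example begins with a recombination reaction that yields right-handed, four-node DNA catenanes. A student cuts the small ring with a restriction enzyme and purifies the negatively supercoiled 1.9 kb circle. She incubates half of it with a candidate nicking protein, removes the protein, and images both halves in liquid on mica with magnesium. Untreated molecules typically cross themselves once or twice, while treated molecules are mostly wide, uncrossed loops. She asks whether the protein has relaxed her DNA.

We normally take a more open ring to be a more relaxed one. Recall when that reading can fail. In a small right-handed catenane, linking induces positive writhe, and a nicked large ring can fold into a loop held within the smaller ring. Negative supercoiling opposes the fold, while deposition with magnesium strips away most plectonemes. The nicked sample can then be the more clustered one.

Now look at what she actually deposited. Cutting the small ring released the large one, so these are free circles. Nothing remains to induce that loop, and we can use the ordinary reading.

First, she images at 0.5 to 1 nanometer per pixel and checks that contour lengths fall within about seven percent of expectation. At 0.34 nanometers per base pair, she expects about 650 nanometers. This confirms that she is looking at full-length single circles.

Second, she deposits a deliberately nicked portion in the same buffer. Together with the untreated portion, it shows what each state looks like on her surface. One or two crossings are reasonable for a supercoiled circle this small, because adsorption can convert much of its writhe into twist.

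Third, she classifies all the molecules by their crossing regions and branches, before setting aside any that are hard to trace. Otherwise she would selectively lose the compact ones.

Fourth, she compares the open fraction and the number of self-crossings across the samples. Some supercoiled circles will lie open too, so the comparison must be between populations. If the contrast is weak, she can repeat all the depositions with nickel, which preserves more writhe.

Finally, she draws the usual conclusion. Her treated circles are more open than the untreated ones, and if they match the nicked reference, she reports that the protein relaxed the DNA, as a nicking activity would.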